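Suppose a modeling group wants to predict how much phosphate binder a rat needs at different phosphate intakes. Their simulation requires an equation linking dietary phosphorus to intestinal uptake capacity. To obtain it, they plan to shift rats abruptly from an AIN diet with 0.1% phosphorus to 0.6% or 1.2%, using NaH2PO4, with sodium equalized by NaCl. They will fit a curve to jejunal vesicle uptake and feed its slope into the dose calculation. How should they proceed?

Match the pH of the diets before fitting anything. As planned, acid increases in step with phosphorus, and NaCl does nothing to equalize it. No regression can separate two inputs that always move together.

Even the sign of the slope is at stake. A sudden shift to dihydrogen salts can raise uptake. With all diets at pH 7.2, jejunal vesicle uptake does not rise and, less dependably, falls after several days. A slope peculiar to one formulation would pass into every predicted binder dose.

For each kilogram of the middle diet, they should use 18.9 g K2HPO4 and 8.1 g NaH2PO4. For the top diet, they need 41.3 g and 17.7 g, respectively. They must budget for the accompanying sodium and potassium and confirm equal pH in uniformly prepared water slurries. Since results depend on which lab you ask, they should measure their own slope, feeding control, original and blended diets concurrently on one schedule.

Should the slopes disagree, the original one describes the NaH2PO4 diets only. The slope that goes into the model as the phosphate term is the one from the matched diets.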